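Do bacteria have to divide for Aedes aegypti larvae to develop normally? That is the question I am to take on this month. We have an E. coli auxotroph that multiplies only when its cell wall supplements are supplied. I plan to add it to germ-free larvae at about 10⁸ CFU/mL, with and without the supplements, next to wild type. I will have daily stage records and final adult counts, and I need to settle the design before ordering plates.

I should think about whether that much inoculum could cover up the effect. It does for β-oxidation knockouts, which multiply in the rearing water and reveal their poorer support of larvae when started sparse. If I were judging a pathway in a growing strain, I would make a low dose the main test.

Here the thing I am switching off is division itself, and that defect shows at 10⁸ CFU/mL. With nondividing E. coli I should expect only about half the larvae to become adults, and to get there late. Diluting would also make the comparison harder to read, because the supplemented cells would multiply while the others stayed scarce. It would certainly be no fair test of their metabolism.

What remains is routine. I will plate the inoculum on supplemented agar, rear larvae singly with equal food, and include axenic wells. Water counts will confirm that the unsupplemented cells are not increasing. I will compare both the proportion emerging and the time taken.

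The design stays at about 10⁸ CFU/mL, and I can order the plates.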